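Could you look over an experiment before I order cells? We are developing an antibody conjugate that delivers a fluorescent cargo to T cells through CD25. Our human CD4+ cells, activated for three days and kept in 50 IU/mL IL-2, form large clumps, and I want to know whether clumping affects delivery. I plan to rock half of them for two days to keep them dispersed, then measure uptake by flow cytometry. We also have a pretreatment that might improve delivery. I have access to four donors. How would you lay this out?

Measure the receptor alongside the cargo. Gentle rocking can itself lower surface CD25 and ICAM-1 on activated CD4+ cells, even with IL-2 present. Your rocked cells may take up less conjugate because they display less target, which uptake alone would misrepresent as a direct benefit of clumping.

1. Activate one batch per donor and divide it between identical plates at equal volume and density. If rocking needs wider wells, keep a stationary plate of those too, since width alone can reduce contact.

2. Put vehicle and pretreated wells on both plates. Rocked cells can still raise both markers, but a stationary reference could conceal the rise.

3. Stain conjugate-free aliquots for CD25 and ICAM-1 at the split, at 48 hours and at any other uptake measurement. Record percent positive and median intensity across all live singlets. A cell can lose much of its receptor and still count as positive.

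4. For each donor and marker, calculate d = log2(rocked intensity / stationary intensity) in vehicle wells. Expect negative values. There is no established size, so treat your four donors as a pilot, set the final number from the mean and spread of d, and label any advance sketch as schematic.

5. Calculate log2(pretreated / vehicle) on each plate, and compare the two values within each donor.

6. Verify that rocking reduced clumping and preserved viability. If the markers dropped, describe the uptake difference as a combined effect of motion, contact and activation. Probe contact separately by blocking LFA-1 in stationary wells.

The evidence is thin and does not separate motion from well shape, so matched plates or an orbital shaker may give a smaller drop. Results also vary between labs. Let your pilot tell you whether it happens in your cells.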